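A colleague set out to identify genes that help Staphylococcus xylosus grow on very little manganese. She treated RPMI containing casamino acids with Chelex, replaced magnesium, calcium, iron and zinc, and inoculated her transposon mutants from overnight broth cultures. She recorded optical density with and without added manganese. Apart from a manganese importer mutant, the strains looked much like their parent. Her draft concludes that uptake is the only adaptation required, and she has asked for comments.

Most people would begin as she did, by withholding one metal and replacing the others. However, just 1 µM iron can rescue a mutant that cannot economize on manganese, so her negatives are inconclusive. Iron may substitute in some enzymes, although that explanation is untested and the masking is documented for only one gene in one species. This repeat will show whether it affects her strains.

1. Chelex-treat RPMI with 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂. Leaving out iron and zinc along with manganese is the essential change.
2. Grow the overnight cultures in this base, then dilute them 1:100 for the assay.
3. Set up the base alone, separate additions of 1 µM manganese, iron and zinc, and a control containing all three.
4. Pilot with the parent and ideally a known sensitive mutant, because the parent alone cannot expose masking. If the parent hardly grows, titrate in the least supplement that gives measurable growth and verify that the mutant's defect persists.
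5. Run the collection and calculate R = mutant growth / wild-type growth in each condition, using blank-corrected optical density before the plateau. Retain strains with R below one in the base and nearer one with manganese. Rescue by iron does not disqualify them.
6. Establish specificity separately, since the base is short of several metals. Move each mutation into a background lacking manganese importers and look for a larger defect against that background's own parent.
7. Measure cellular manganese and a starvation reporter. Normal content with a stronger signal suggests increased demand, which bears directly on her claim about uptake.
8. Retest hits on different carbon sources and under oxidative stress, because a defect can vanish or even reverse as conditions change.

Her original medium remains suitable if she only wants genes needed while iron is plentiful.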